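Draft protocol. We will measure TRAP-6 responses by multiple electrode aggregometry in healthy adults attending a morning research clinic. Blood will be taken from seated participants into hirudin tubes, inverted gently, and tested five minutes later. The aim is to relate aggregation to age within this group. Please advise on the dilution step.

Comments. Such prompt testing raises the question of whether a standard choice still holds away from its usual setting. Options with different working ranges can change places, as when a tablet that excels in standard intestinal fluid releases poorly in more acidic conditions.

That requires rival options. In citrate, calcium is added to offset binding and helps rested blood, yet at five minutes its TRAP response is about 30% depressed and plain saline appears better. Your anticoagulant is hirudin, which inhibits thrombin and leaves calcium free. There is nothing to replace, so the rivalry never arises and the usual saline is right.

1. Combine 300 µL of blood with 300 µL of warm 154 mM NaCl.
2. Incubate for three minutes at 37 °C.
3. Add 20 µL of 1 mM TRAP-6 and record the six-minute area.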